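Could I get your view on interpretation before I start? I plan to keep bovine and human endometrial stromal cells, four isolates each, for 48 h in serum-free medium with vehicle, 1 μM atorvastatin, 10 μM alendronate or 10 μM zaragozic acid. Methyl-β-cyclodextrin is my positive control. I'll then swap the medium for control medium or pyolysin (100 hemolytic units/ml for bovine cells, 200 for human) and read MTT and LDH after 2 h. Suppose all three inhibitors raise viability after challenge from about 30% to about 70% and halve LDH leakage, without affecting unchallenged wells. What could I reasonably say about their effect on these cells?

Let's start with what these readouts assume. MTT and LDH were developed for cultured mammalian cells, and rely on reducing activity tracking live cells and enzyme escaping through damaged membranes. Our stromal cells fit, and serum-free medium keeps LDH background low. Sterol inhibitors can alter MTT handling or cell number, but that would have to more than double the challenged signal while leaving unchallenged wells unchanged. With LDH independently falling, we can set that aside.

Could the drugs simply neutralise pyolysin? We replace the medium before challenge, so only a small residue meets the toxin. Three chemically unrelated compounds would each have to be potent neutralisers at that residual level. Their shared action on the pathway to cholesterol, which pyolysin needs for binding, is a much likelier explanation. Cyclodextrin shows that the assay responds to cholesterol removal.

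So we could reasonably say that pretreatment with each inhibitor makes bovine and human stromal cells more tolerant of pyolysin, giving substantial but partial protection over 2 h without evident toxicity. Reduced accessible membrane cholesterol is the likely mechanism, especially as zaragozic acid acts beyond the isoprenoid branch point, though we would need to measure cholesterol to claim it.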